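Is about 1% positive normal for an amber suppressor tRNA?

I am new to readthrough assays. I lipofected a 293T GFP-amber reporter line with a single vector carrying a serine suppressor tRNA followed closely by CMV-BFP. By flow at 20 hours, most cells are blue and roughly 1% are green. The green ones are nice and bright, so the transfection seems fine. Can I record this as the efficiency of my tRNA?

Not yet, because your vector may be setting that number. Although tRNAs use Pol III, an active Pol II unit such as CMV-BFP alongside them can make readthrough-positive cells several times rarer. Plentiful blue cells and bright green ones do not rule this out, and it happens whether the genes run head to tail or face each other.

Delete the whole BFP cassette, promoter included, and repeat at the same tRNA copy number, with and without BFP on another plasmid. Compare green cells as a share of all live cells. The evidence is narrow, so run your original vector alongside to see whether it applies.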